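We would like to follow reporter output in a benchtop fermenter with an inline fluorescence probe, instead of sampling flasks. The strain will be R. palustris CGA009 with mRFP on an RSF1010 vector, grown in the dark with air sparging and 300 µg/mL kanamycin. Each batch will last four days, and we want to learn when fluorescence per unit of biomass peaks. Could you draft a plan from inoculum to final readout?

The change that matters most comes before inoculation: replace the kanamycin marker. In aerobic CGA009, kanamycin leaves RSF1010-mRFP below one copy per chromosome while biomass continues to rise. Your probe cannot tell reduced expression from missing plasmid, so the peak could be misleading. A good record with pBBR1-mRFP offers no assurance, because the origin affects maintenance.

1. Rebuild the vector with gentamicin resistance and verify its sequence. Use 300 µg/mL gentamicin sulfate in the plates, seed cultures and vessel. In aerobic culture this gives the construct several to tens of copies per chromosome and severalfold more fluorescence.

2. Take three independent transformants through the intended seed steps and the full four days, with your actual medium and aeration. Grow gentamicin-marked pBBR1-mRFP as a reference, and wild type without antibiotic as a negative control.

3. Extract total DNA at inoculation, midway and at harvest. Plasmid minipreps will not do, because you need the chromosome too.

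4. Quantify the resistance gene and chromosomal dxs by qPCR, with a standard curve for each. Divide marker copies by dxs copies.

5. Run the same samples through a flow cytometer, setting the fluorescence threshold with wild type. Expect roughly half the cells to be dark even with gentamicin and a high mean copy number. The probe averages over them, so report that fraction beside its trace.

6. Treat any ratio below one as poor maintenance, bearing in mind that it does not identify the cause. If this occurs with gentamicin, integration into the native plasmid pRPA is worth trying, followed by a fresh test.

7. When all three clones show several copies and consistent signal, bank them, and repeat the check whenever you revive a stock. Then run your batches, subtract the wild-type background from fluorescence per unit of biomass, and read the peak from the corrected curves.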